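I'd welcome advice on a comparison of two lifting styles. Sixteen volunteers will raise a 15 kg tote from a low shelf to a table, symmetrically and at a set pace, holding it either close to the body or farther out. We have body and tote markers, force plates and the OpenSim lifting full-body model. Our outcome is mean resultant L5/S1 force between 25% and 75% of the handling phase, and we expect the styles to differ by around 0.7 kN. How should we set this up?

A simulated spinal force comes from combining recorded motion with external loads, solving for joint moments, and finding the muscle forces that supply them. The load at the hands is therefore an input, and it is commonly calculated from the object's mass.

That calculation causes trouble at pickup and placement, where it can inflate lumbar peaks by up to about a quarter. Your window is the middle half of handling. There it stays within about 0.1–0.2 kN of the L5/S1 force simulated from measured hand forces, well below the difference you expect. The ordinary method suits your question.

1. Weigh the loaded tote, and record body markers, tote markers and ground reactions together.
2. Scale the model to each volunteer and run inverse kinematics.
3. Give each hand half the mass, so that it receives F = −(m/2)(a − g), where m is 15 kg, a is that hand's acceleration and g is the gravity vector. Represent the tote only once, either as added mass or as this external force.
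4. Estimate muscle forces and calculate the resultant L5/S1 joint reaction, using the same settings for both styles.
5. Find pickup and placement from the tote's vertical trajectory. Divide the interval into quarters and average the force over the second and third.
6. Results differ between labs, so check a few of your trials by plotting the vertical pelvis residual, the model's artificial balancing force, beside L5/S1 force with surface contact marked. Within your window, look for it to stay under 5% of peak net external force. Report its maximum along with its root-mean-square value.
7. Compare the styles within each volunteer, and describe the outcome as mid-lift load, since it is not the task maximum.

Go ahead with your existing tote and half its mass on each hand. You do not need instrumented handles for this comparison.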